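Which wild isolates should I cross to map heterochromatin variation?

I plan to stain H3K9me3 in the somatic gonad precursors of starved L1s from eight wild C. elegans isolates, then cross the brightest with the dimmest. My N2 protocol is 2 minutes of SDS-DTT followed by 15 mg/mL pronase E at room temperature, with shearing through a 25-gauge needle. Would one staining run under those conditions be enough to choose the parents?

Your dimmest isolate might just be the slowest to permeabilize. Unsystematic observations suggest that strains need anywhere from about 7 to 30 minutes of pronase, so N2's time may not transfer.

Time each isolate blind, in duplicate, on two days, using pellets matched for size and age. Inspect droplets every few minutes, starting before 7, and dilute tenfold with egg buffer when fragments and loose cells pick up. Keep doing this per tube unless all the times agree, in which case one spot-checked time will do.

Choose parents only after a control antibody stains internal cells in every isolate.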